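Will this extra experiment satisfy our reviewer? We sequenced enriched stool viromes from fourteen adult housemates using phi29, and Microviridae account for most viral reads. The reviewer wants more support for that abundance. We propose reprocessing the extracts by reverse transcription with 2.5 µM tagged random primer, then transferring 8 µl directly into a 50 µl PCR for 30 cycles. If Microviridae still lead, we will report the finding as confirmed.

They will probably still lead, whether or not they dominate the original extracts. Your proposed protocol can return as large a Microviridae share as phi29, despite lacking a second-strand step.

Look at what enters your PCR. Up to 2.5 µM × 8 µl / 50 µl = 0.4 µM tagged random primer comes along, which is a normal priming concentration. Reverse transcriptase can copy single-stranded DNA to attach one tag, and that leftover primer can attach the other. This explanation is untested, but it means your two protocols could err in the same direction.

Give the reviewer a measurement that bypasses both. Design quantitative PCR assays for your leading Microviridae contigs and several abundant tailed phages. Run them on unamplified extract with standard curves, then compare the copy ratios with length-normalized read ratios for each person. A much greater Microviridae ratio in the reads indicates inflation.

Other groups have had mixed outcomes with your proposed protocol, so check a few donors side by side if you still want it. Describe any agreement as reproducibility across workflows.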